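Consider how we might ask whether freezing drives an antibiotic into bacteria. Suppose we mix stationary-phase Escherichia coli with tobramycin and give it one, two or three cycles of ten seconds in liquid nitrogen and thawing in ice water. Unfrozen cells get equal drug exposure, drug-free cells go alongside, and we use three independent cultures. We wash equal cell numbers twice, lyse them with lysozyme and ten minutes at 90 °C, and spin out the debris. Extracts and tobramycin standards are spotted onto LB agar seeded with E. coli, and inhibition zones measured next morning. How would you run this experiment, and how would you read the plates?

Tobramycin diffuses from each spot and prevents growth wherever its concentration is high enough, so zone diameter rises roughly with the logarithm of the amount applied. Because we detect only active drug, we might wonder about the ten minutes at 90 °C. Tobramycin, however, is a very heat-stable aminoglycoside, and frozen and unfrozen samples get the same heating, so any small loss would not change the comparison. We keep this step, which also kills surviving bacteria that could grow in the spots.

We hold unfrozen cells on ice for matching exposure times, wash all samples promptly in cold buffer, and lyse equal cell numbers in equal volumes. We base those numbers on total cells, since colony counts will fall with treatment. We then spot equal volumes on evenly poured plates, each carrying a dilution series of standards made in drug-free extract.

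Next morning we measure each zone in two directions, plot the standards' diameters against log concentration, and convert each extract to tobramycin per cell, treating the three cultures as our replicates. Drug-free extracts should give no zone. If unfrozen, drug-treated cells also give none, we report their uptake as below the detection limit.

Larger zones from frozen cells would mean that freezing and thawing increases the drug retained after washing, supporting greater entry, and a rise from one to three cycles would mean that each adds more. Equal, measurable zones would indicate no detectable increase.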